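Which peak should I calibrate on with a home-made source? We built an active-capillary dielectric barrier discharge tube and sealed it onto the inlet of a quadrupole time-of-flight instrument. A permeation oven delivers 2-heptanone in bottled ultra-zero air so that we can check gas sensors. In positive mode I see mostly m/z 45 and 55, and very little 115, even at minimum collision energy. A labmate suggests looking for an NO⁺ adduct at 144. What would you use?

Use 115, after humidifying the gas entering the source. Send about three quarters of the inlet flow through a bubbler of pure water, mix it with the oven output, and allow at least eight minutes. Keep the humidity fixed and account for the dilution. You should get mainly MH⁺ and its hydrate at 133.

Searching at 144 assumes that removing water hands the chemistry to NO⁺. In this type of discharge, protonation can continue through m/z 29, probably N₂H⁺. The energy released is the ketone's proton affinity minus 494 kJ/mol for N₂, or over 300 kJ/mol, compared with at most about 150 from H₃O⁺. Your ions therefore break up before reaching the collision cell, and 45 and 55 are the expected pieces.

This interpretation rests on few compounds and one instrument, so test your build. If it transmits low masses, look for 29, 30 and 32 in a dry blank. Then fragment humid-generated 115 in argon, starting near 20 V. The main products should resemble your present full scan.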